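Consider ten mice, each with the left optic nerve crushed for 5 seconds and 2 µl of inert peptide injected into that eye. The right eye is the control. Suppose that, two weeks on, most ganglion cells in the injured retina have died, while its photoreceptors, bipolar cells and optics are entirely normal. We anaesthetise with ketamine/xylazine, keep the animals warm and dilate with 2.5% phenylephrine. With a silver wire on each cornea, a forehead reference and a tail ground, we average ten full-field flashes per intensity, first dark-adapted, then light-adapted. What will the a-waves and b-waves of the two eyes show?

The a-wave arises mainly from photoreceptors and the b-wave mainly from ON bipolar cells. Both lie upstream of the ganglion cells and are stipulated to be normal, so any substantial difference would need another source.

One candidate is that injury is always on the left, which confounds it with the electrode and amplifier channel. Corneal contact can change amplitudes by roughly 10 to 20%, but it is remade for each mouse and mostly adds scatter. A consistent bias would need a faulty wire, mismatched gain or habitual misplacement. This is unlikely to be large, and swapping the leads would reveal it.

Pupil size is another candidate, because phenylephrine does not paralyse the sphincter and the crush removes most of the left eye's input to the light reflex. However, the intact eye still drives a consensual response, ketamine/xylazine itself favours dilation, and the dark-adapted waves peak before the pupil can respond to a flash. Any remaining asymmetry should have little effect, especially at bright intensities.

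The two eyes should therefore show essentially the same a-wave and b-wave amplitudes and peak times. Dark-adapted records will show b-waves growing with intensity and clear a-waves at brighter flashes, while light-adapted records will show smaller b-waves and very small a-waves. Ganglion cell loss would instead appear in the pattern ERG, the positive scotopic threshold response and possibly the photopic negative response.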